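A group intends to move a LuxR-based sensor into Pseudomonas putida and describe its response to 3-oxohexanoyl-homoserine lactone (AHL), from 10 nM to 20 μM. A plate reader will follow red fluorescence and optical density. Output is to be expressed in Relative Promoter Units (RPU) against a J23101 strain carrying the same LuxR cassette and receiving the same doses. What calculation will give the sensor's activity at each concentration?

Start with what the reader sees. Background-subtracted fluorescence F rises at a rate proportional to optical density OD and promoter activity P. Thus S = (dF/dt)/OD, averaged over exponential growth, equals kP, where k covers plasmid level, translation and detection.

We assume that k is equal in both strains. To support that, match the backbone, reporter, ribosome binding site and promoter-reporter junction. A LuxR cassette on the reporter plasmid can itself lower output, so compare both uninduced constructs with and without it. Matching the cassette cancels its effect if both fall proportionally.

Now let r(a) be the fraction of reference promoter activity remaining at dose a. Dosing both strains gives

S(test, a)/S(reference, a) = P(test, a)/[P(reference, 0) × r(a)] = RPU(a)/r(a).

The planned ratio is therefore correct only when r = 1. In E. coli TOP10, in supplemented M9 with a low-copy red reporter and strongly expressed LuxR, adding AHL represses J23101. There, r is roughly a quarter at 20 μM and nearer one at ordinary doses, which bends the curve and inflates its top four- to fivefold. Only certain promoters are affected, so r cannot be absorbed into the shared k.

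For P. putida, this is a reason to check before trusting a dosed reference. Measure it with solvent and with 20 μM AHL, beside an identically treated promoter that is unaffected by activated LuxR in this host. A fall in the reference alone shows specific repression. A fall in both suggests a global effect, which a fixed denominator will not correct. No fall means matching is fine at that dose.

Because the repression requires both LuxR and AHL, withholding AHL sets r to one without any preliminary test:

RPU(a) = S(test, a)/S(reference, solvent only).

Use this single denominator for the whole curve, and report that the reference carried LuxR and received no AHL.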